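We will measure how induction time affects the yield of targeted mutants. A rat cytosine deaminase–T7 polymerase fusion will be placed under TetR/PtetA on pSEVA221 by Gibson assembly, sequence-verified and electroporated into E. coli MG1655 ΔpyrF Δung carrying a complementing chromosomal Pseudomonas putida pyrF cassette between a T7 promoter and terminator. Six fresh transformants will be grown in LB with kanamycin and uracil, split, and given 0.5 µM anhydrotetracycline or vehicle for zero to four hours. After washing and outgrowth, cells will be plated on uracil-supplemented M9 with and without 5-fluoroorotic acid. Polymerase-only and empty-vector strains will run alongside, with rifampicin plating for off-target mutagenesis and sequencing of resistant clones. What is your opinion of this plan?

A colony on 5-fluoroorotic acid requires a mutation to form, survive and become phenotypically visible, so I am checking each step. Deleting ung lets deaminated cytosines persist, and deleting native pyrF leaves one chromosomal target whose loss gives resistance. Uracil in the broth and plates keeps those mutants viable. Because the cassette complements the deletion, unmutated cells should start out sensitive, which the empty-vector strain will confirm.

Longer inductions also mean older cultures and more time for leaky mutagenesis. Splitting each transformant into induced and vehicle arms over the same time course accounts for that, while the zero-hour samples expose early jackpots. The fusion may slow growth or reduce viability, but counts on otherwise matching M9 plates provide a suitable denominator.

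I take phenotypic lag more seriously. New mutants inherit working PyrF and can die on selection until it is diluted, and T7 transcription could alter that enzyme load, depending on cassette orientation. The washing and outgrowth address this by ending induction and allowing dilution and chromosome segregation. Leftover fusion may keep editing briefly, too. These effects would complicate an exact mutation rate per hour, but the stated aim is the yield of recoverable mutants after a given induction, which the assay measures directly.

Could resistance arise without targeted deamination? Heavy transcription can itself be mutagenic or interfere with cassette expression, and the polymerase-only strain tests that. Rifampicin plating reports on mutagenesis elsewhere, although only at a limited set of sites. Sequencing will distinguish the expected C-to-T or G-to-A changes in pyrF from resistance arising at other loci.

I would go ahead as planned. I am fairly confident the design will show how induction time affects targeted mutant yield, and the remaining risk lies mostly in the precise shape of the curve.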